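How much of a specimen has to survive for us to measure it? Take the thin protein sheets that support tissues. To dissolve them for mass spectrometry, we use collagenase, which cuts collagen into pieces that ordinary searches miss. Yet collagen IV remains among the strongest signals, probably because its end domains resist the enzyme.

Or take DNA extracted from tuberculosis cultures with alkali. Alkali separates the strands, and the enzyme that prepares sequencing libraries needs them paired. After clean-up, these extracts nevertheless sequence well, for reasons unknown. In both cases, a treatment that sounds fatal to the measurement leaves enough to read.

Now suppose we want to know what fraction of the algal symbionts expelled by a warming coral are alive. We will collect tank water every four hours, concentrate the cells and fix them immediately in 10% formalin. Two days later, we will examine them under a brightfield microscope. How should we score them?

Here too, a destructive step comes before the reading, and such steps can spare the small feature that detection depends on. Formalin stands where the collagenase and alkali stood, and the feature is a cell's ability to keep out dye. If we assume that this is gone and score intact shapes, we will probably overestimate how many expelled cells were alive, because corpses can look perfect.

The analogies only tell us to try. The particular fact, thinly documented and unexplained, is that Symbiodiniaceae fixed alive in 10% formalin reportedly still exclude trypan blue, while those already dead take it up. So mix two parts 0.4% dye with three parts suspension and wait five minutes. Identify cells by shape, then report golden-brown cells as a fraction of brown plus blue. Alongside them, fix healthy and heat-killed symbionts and store them for the same two days. Trust the scores if the healthy cells stay brown and the killed ones turn blue.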